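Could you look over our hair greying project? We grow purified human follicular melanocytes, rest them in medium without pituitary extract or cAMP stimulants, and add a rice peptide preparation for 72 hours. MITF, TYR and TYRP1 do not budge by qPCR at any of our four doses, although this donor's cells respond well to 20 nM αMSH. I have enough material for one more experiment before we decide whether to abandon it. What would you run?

Most people would try more peptide, but that will not help if it amplifies keratinocyte signals, which your purified cultures lack. Your control works because it is such a signal.

First titrate αMSH alone from 0.02 to 20 nM and pick the highest dose that leaves your readouts unchanged. Then run vehicle, peptide, that dose, and both together for 72 hours. Judge the combination against the low dose alone, testing the interaction on ΔCt. The evidence is sparse and comes from mouse melanoma cells, so repeat any hit with another donor.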